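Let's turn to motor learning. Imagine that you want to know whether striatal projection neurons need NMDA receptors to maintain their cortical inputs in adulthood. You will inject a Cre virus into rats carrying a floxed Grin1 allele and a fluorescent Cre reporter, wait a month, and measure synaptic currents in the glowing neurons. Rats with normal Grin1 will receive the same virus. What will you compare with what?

A neuron can switch on a Cre reporter and still keep its NMDA current. In young Htr3A-Cre mice with floxed Grin1, about half the labeled CA1 neurogliaform cells have NMDA/AMPA ratios above 1, and just a quarter lose the synaptic current altogether. Average such cells together and a real effect shrinks. Whether your rats will behave that way is an open question, so you measure it.

Take about 15 glowing cells from several floxed rats, and the same cell type from age-matched controls. Block inhibition. Record peak AMPA current at −70 mV, then peak NMDA current at +50 mV in 5 μM DNQX, keeping the stimulus constant. The lower edge of the control ratios is your cutoff. Make sure cells beneath it really have little NMDA current, because a large denominator also makes a small ratio.

Now choose your design. If nearly all the glowing cells lack NMDA current, pool them. If many look like controls, classify every neuron, and use those escapers as a separate comparison group beside dark neighbors and control rats.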